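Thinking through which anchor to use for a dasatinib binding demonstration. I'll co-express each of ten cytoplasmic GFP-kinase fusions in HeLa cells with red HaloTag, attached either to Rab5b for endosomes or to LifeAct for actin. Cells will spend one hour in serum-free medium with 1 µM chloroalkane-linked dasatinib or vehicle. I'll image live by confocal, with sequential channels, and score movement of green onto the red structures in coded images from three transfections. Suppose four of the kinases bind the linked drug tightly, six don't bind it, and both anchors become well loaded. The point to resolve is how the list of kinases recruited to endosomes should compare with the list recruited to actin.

A recruitment assay relies on a concentrated anchor that faces the cytosol, forms a recognisable pattern and is reachable by a mobile target. Rab5b provides this on the outer surface of endosomes. The question is whether LifeAct does too, given that it binds actin weakly and exchanges rapidly. Exchange does not abolish enrichment, however, because a kinase bound to the drug simply shares the anchor's steady-state distribution. Wherever red filaments stand out, bound green should follow. Free LifeAct adds diffuse background, but would hide a tight binder only if the red pattern itself were poor or the kinase greatly outnumbered the anchor. Both anchors present the same drug on the same HaloTag, both are well loaded, and an hour is ample for cytoplasmic diffusion.

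GFP sticking to the drug or the structures could in principle mimic binding. It would need to be strong enough to visibly redistribute the fusion, and GFP has no kinase pocket or appreciable affinity for either structure. Any drug-independent association would appear with vehicle, while drug-dependent sticking would affect all ten fusions. The six non-binders therefore act as internal controls, and sequential imaging limits bleed-through.

A kinase's own localisation could also affect scoring. ABL1, if included, can bind actin, while SRC-family kinases associate with membranes. This could reduce contrast with one anchor, but changing the list would require a protein to be almost entirely immobilised or already concentrated there. That is unlikely for cytoplasmic fusions scored against vehicle.

The two lists should match, with the same four binders recruited to both endosomes and actin and the six non-binders recruited to neither. The degree of enrichment may differ. Rab5b is a convenient first choice because bright puncta are easy to score, and LifeAct provides confirmation at a second location.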